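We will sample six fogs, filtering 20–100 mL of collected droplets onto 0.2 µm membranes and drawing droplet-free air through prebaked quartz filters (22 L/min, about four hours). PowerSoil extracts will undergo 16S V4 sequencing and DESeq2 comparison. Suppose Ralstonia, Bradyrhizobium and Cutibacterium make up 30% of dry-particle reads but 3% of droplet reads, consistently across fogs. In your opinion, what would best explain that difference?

I'd start with how much material reaches each extraction. At 22 L/min for four hours, the quartz filter sees about 5 cubic metres of air. At roughly 10,000 to 100,000 cells per cubic metre, that gives 50,000 to 500,000 cells, with perhaps only a tenth recovered if only part of the filter fits in the tube and the fibres retain lysate and DNA. Fog holds roughly 0.2 mL of water per cubic metre, so the droplet samples represent 100 to 500 cubic metres. At roughly 100,000 cells per mL, they contain 2 to 10 million cells.

That imbalance makes me worry about background DNA. Ralstonia and Bradyrhizobium are classic reagent and water contaminants, and Cutibacterium comes from skin. Baking cleans the quartz but does nothing for later handling or the kit. How much would it take? Going from 3% to 30% requires only about 14 times less authentic template against a fixed background. For illustration, 5,000 contaminant copies would make up 30% alongside 12,000 real copies, and 3% alongside 160,000. My estimated input gap easily covers that.

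Could the partitioning be real? These genera can be airborne, and droplets could preferentially collect other bacteria or support their growth. But I see little reason for two soil and water genera and a skin organism to behave alike, except through a shared contamination route. Consistency across fogs doesn't help, because the input imbalance recurs every time, and DESeq2 would report it as significant.

My best explanation is therefore reagent and handling contamination taking a larger share of the low-biomass air libraries. Before claiming enrichment in dry particles, I'd sequence field blanks of both filter types and extraction blanks, and measure 16S copies by qPCR. I'd expect the same sequence variants in the blanks, with their share falling as total copies rise, and would remove those variants before repeating the comparison.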